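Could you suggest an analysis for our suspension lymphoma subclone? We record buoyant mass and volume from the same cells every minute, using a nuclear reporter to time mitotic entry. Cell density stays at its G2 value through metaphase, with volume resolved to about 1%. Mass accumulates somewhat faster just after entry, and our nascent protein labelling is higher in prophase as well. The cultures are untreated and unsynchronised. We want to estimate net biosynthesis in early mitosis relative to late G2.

A buoyant mass trace includes whatever solutes a cell takes up along with the material it builds. Many animal cells swell by 10–20% after mitotic entry, and the accompanying solutes can exaggerate the slope even when translation rises too. In such cells you would weigh again with swelling suppressed by EIPA and confirm that the drug had not changed translation.

Swelling of that kind dilutes the cell and lowers its density. Your cells hold their G2 density through metaphase, and your volume readings would easily reveal the expansion. There is no mitotic swelling to suppress, so go ahead with the traces you have.

1. Align each trace to mitotic entry using the nuclear reporter.
2. Fit mass against time over the 30 minutes before entry and, separately, the 15 minutes after it.
3. Run sliding fits of 4–10 minutes along the trace. Accumulation slows as metaphase approaches, so shorten the mitotic window if it reaches that slowdown. Keep the near-zero accumulation around anaphase out of the fit.
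4. Divide each slope by the mean mass in its own window to obtain a specific growth rate.
5. Divide each cell's mitotic rate by its G2 rate. Average these ratios and give a confidence interval, treating cells as the observations and checking that separate cultures agree. The percentage change is 100 × (mean ratio − 1).
6. Present the protein labelling alongside this result, normalised to G2 cells from the same sample. It measures translation, so it need not match the mass ratio exactly.

You can report the ratio as your estimate of relative net biosynthesis, without subtracting anything. Show the density traces with it so that readers can see why the direct reading holds. Keep the word "net", since secreted and degraded material is not retained, and limit the conclusion to this subclone, because other stocks may behave differently.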